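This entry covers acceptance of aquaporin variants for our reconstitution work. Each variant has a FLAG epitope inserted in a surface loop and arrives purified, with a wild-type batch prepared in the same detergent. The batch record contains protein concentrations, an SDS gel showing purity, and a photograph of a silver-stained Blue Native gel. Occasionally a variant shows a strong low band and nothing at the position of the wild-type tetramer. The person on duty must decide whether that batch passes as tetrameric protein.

Judge these batches from the gel. An absent complex can be misleading on a native immunoblot, where an antibody may bind one assembly state and miss another. That situation calls for two probes and an independent functional test. Our records show purified protein stained in the gel itself, so a buried or altered epitope cannot hide a tetramer.

1. Inspect the SDS gel for pure, full-length protein. A contaminant or a cleavage product could otherwise account for the low native band.
2. Confirm that variant and wild type were loaded in similar amounts, with the same buffer and detergent concentration. Excess detergent can separate subunits, so the comparison needs matched handling.
3. Locate the tetramer using the wild-type lane. Bound detergent and dye affect migration, which makes soluble markers only an approximate guide. If wild type has also fallen apart, repeat the run.
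4. Look at the wells and the top of the lane. Material trapped there indicates aggregation, which should be recorded separately from dissociation.
5. Compare the band patterns. Pass a variant that runs mainly with the wild-type tetramer, and fail one that runs only as a smaller species. Keep the judgment qualitative, because silver staining has a narrow linear range.
6. Check an independent preparation before retiring a failed construct. One poor purification can damage an otherwise sound protein.
7. Record a reproducible failure as reduced tetramer formation or stability in the detergent used. This wording fits the measurement, since the gel cannot distinguish subunits that never joined from those that separated during handling.

No anti-FLAG blot or transport assay is needed to make this acceptance decision.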